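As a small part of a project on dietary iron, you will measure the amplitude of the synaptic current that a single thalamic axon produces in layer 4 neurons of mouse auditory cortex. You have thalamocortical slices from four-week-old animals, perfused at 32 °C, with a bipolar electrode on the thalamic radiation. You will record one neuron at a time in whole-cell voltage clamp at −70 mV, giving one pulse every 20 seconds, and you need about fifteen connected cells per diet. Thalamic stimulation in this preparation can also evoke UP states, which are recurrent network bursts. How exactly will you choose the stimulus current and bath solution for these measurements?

The pulse first recruits axons near the electrode, in numbers that rise with current. A single-axon amplitude therefore requires working just above the threshold of the first fibre connected to the recorded cell. A fixed current across slices would recruit unknown numbers. The useful signature is an abrupt step from failures to a response whose size stays constant over a small further increase.

The spike then reaches the terminals within a few milliseconds. Antidromically activated corticothalamic collaterals or disynaptic routes could also supply input, but a short, nearly constant latency selects against both. Release at the terminal depends on calcium and magnesium, so raising divalents to quiet the network risks changing the very amplitude being measured. Twenty seconds between pulses allows ample recovery from short-term depression.

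At −70 mV, the resulting current is mainly carried by AMPA receptors. An NMDA antagonist would add little, while blocking inhibition would encourage bursts. Feedforward inhibition should be weak at this intensity and arrives later.

An UP state requires enough cortical cells to fire and excite one another. Near-threshold stimulation seldom provides that drive, and any burst it does trigger should generally follow the monosynaptic peak. Ongoing activity would spoil a sweep, but is visible in the baseline. UP states therefore give no reason to alter the bath. Finally, averaging failures with successes would mix unreliable axon recruitment into synaptic size, so they are tallied separately.

Use minimal stimulation in ordinary drug-free ACSF, with 2 mM calcium and 1 mM magnesium, for both diets. For each cell, raise the current until short, fixed-latency, all-or-none EPSCs appear on about half the trials, confirming that a slight increase leaves their size unchanged. Average the successes, excluding sweeps where network activity overlaps the baseline or peak. This standard approach can be used with confidence for putative single-axon amplitudes.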